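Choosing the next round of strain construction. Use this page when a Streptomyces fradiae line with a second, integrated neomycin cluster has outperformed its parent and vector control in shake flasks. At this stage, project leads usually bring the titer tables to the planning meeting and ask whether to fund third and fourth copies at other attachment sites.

Test a single relocated cluster before funding more copies. Integration changed both number and location, and location alone can supply all of the gain or none.

1. Delete the native cluster, then integrate one copy at the site already used, to isolate location.
2. Ferment verified, independent clones beside the two-copy and vector strains, because results elsewhere conflict and yours needs checking.
3. If they match the two-copy line, reconsider, since the second copy added nothing.
4. If they fall short, consider trying a third, since having two helped, though further gains remain uncertain.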